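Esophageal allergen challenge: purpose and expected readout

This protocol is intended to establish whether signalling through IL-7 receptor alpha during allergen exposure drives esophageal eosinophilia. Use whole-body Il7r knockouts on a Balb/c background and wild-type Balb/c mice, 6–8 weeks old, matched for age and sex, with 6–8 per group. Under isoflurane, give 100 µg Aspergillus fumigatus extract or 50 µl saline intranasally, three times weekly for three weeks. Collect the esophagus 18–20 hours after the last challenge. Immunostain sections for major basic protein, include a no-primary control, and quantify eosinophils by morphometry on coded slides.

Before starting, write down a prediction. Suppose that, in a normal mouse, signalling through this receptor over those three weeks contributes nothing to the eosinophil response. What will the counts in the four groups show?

Repeated Aspergillus challenge is a model built on immunocompetent mice. It relies on lymphocytes, particularly T cells, to supply the IL-5 and IL-13 that expand and recruit eosinophils. A knockout comparison isolates signalling during exposure only if those cells are present beforehand.

Il7r knockouts do not meet that condition. The receptor is required for lymphocyte development, so they begin with severely depleted T cells, B cells and group 2 innate lymphoid cells. This defect is large enough to remove most of the response. Eosinophils can still develop, and fungal proteases may provoke some innate recruitment, but that is unlikely to compensate.

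Both saline groups should therefore show very few esophageal eosinophils. Challenged wild-type mice should show a marked increase, while challenged knockouts should remain at or slightly above saline levels, even though signalling during those three weeks contributes nothing. The result would look like receptor dependence during challenge while actually reflecting missing lymphocytes.

Testing the intended question requires normally developed adults, with inducible deletion or a blocking antibody against an isotype control begun just before challenge. Lymphocyte numbers should be monitored because the receptor also supports survival, and any effect could involve TSLP, which shares this chain with IL-7.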